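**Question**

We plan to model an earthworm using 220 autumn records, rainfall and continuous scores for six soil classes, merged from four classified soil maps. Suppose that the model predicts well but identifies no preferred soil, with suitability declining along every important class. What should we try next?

**Model answer**

The predictors are derived scores that may reflect data quality as well as soil. In such cases, poorly measured samples can look biologically distinctive. Calcium imaging shows this: recording too few neurons lowers the estimated spread of activity, creating false differences between animals.

Map agreement may act similarly here. Conflicting maps divide a pixel's score among classes, so worms on disputed ground would seem to reject every soil. Consensus land cover mixes extent with agreement in this way, although for these soil layers it remains a suspicion.

Before changing algorithms or proposing a liking for soil boundaries, map the maximum of all six scores. Check whether suitable sites lie where it is low relative to background points. If so, withhold avoidance and boundary claims, and take soil cores there to distinguish true mixtures from unclassifiable or wrongly mapped soil.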